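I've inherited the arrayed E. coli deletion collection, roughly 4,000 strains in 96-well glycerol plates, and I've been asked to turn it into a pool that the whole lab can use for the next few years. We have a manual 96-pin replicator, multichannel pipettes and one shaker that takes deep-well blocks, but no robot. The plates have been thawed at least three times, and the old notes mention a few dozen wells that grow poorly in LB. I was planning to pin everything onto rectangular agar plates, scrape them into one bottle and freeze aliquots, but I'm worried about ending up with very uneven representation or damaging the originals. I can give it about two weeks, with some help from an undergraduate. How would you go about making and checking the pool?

Keep your agar plan, since separate spots limit competition. In week one, thaw a few plates at a time, pin into LB with glycerol for a working copy, then reseal and refreeze promptly. Sterilise and cool the pins between plates.

Pin the grown copy onto LB agar with kanamycin (25 µg/mL for Keio), grow overnight and record gaps. Give poor growers extra time separately, then add them at matched cell numbers.

Scrape each plate into LB with 15% glycerol, combine equal OD units and mix thoroughly. Freeze a few hundred single-use aliquots without regrowth, split between two −80 °C freezers.

In week two, check one aliquot's viable count and submit it for cassette junction sequencing to measure dropouts and skew. Start experiments from at least 1,000 cells per strain.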